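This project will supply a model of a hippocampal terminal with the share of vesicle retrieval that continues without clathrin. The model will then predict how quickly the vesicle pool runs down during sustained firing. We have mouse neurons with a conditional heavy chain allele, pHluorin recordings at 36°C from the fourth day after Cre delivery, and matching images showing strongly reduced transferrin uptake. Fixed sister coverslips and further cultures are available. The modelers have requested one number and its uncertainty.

We will release no estimate until retrieval has been related to residual clathrin. A quarter of the normal protein can sustain nearly normal retrieval despite poor transferrin uptake, while an eighth may support very little, even at 36°C. Using day four alone could assign most retrieval to a pathway that is not there and understate pool rundown.

We will sample daily from about 70% loss to at least 90%. Residual clathrin will be background-subtracted somatic staining in transfected cells divided by that in untransfected neighbors. Traces will be normalized as (F − baseline)/(peak − baseline), and their initial decay slopes measured in percent per second. Slopes and matched transferrin uptake will each be plotted, relative to control, against residual protein.

The modelers will receive the relative rate at the deepest depletion, with its variation between cultures, as a provisional ceiling, because leftover clathrin may support it. Any block must pass wild-type rescue, acid quenching and checks of other endocytic proteins. Published findings are mixed, so our own curve must establish where retrieval falls, if it does.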